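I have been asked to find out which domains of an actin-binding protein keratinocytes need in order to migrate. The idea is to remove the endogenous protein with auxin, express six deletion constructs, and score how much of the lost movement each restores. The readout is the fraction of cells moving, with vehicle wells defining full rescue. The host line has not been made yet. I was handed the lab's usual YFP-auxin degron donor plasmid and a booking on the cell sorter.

A hasty rescue table could call a feeble construct fully functional, because its benchmark would be a YFP fusion that might itself barely support migration. Rescue is (R − I)/(V − I), where R is the moving fraction with construct and auxin, I with auxin alone and V with vehicle. If the tag drags V down toward I, I am dividing by noise, however cleanly the protein degrades.

I don't need to see the endogenous protein live, so I will rebuild the donor with a linker, a minimal degron and HA only. The sorter booking can go to collecting cells with transient fluorescent Cas9. I will then genotype clones and time depletion with HA blots.

Before introducing any deletions, I will track host and untagged parent, with and without auxin, in three biological replicates of this very assay. Taking P as the untreated parent, I want 1 − V/P near zero, 1 − I/V clearly positive and no auxin response in the parent. Normal growth would not settle this. Smaller is only a better bet, so if V is still low I will try the other terminus.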